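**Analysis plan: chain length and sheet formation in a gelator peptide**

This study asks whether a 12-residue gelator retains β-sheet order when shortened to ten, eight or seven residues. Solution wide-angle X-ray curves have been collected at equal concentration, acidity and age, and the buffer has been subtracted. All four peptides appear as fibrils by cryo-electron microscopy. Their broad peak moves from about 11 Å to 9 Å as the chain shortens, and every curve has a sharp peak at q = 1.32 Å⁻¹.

We will convert peak positions with d = 2π/q and assign them conventionally. Extra care is needed when the strand reflection is missing, especially if a peak near 6 Å replaces it, because differently packed β-sheets can give that pattern. Here, every sample retains the reflection, since 1.32 Å⁻¹ corresponds to 4.76 Å. We will therefore assign it to strand separation and the broad peak to sheet stacking, tabulate both against length, and report β-sheet fibrils down to seven residues, the shortest length tested. No further measurements are needed for this question.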